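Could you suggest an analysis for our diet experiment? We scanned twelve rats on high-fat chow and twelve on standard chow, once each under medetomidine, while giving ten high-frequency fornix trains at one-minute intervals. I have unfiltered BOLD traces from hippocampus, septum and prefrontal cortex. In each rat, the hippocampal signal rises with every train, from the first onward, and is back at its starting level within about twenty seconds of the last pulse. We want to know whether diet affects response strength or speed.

An ordinary group comparison will serve you well. The time to worry with this protocol is when the first hippocampal response remains high long after stimulation in some animals. That suggests afterdischarges, and because those animals also differ on late trains, they have to be classified before anything is averaged. Your first responses all recover promptly, in traces where no filter could have hidden a sustained rise. You have one response pattern, so keep each diet group whole.

1. Run your normal checks on motion and electrode placement, with the diet labels hidden while you decide on any exclusions.

2. For each train and region, take the mean of the preceding 12 seconds as baseline. Convert the response to percent change with 100 × (signal / baseline − 1).

3. Choose one amplitude measure, such as the mean over a fixed response window, and use it for every rat.

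4. Plot amplitude against train number to see that it settles. With your spacing, trains five to ten should provide a stable average. Look at the first train separately.

5. Measure time to peak on each rat's averaged late response. Diet could shift the timing while leaving the height unchanged.

6. Compare the diets with Welch's t test, using one amplitude and one peak time per rat and region. Your sample size is twelve per group, because repeated trains in the same animal are not independent. Adjust for the multiple tests, for example with Holm's procedure.

7. Report each difference with its confidence interval, and show the individual rats alongside the group mean curves.

In your methods, state that the first hippocampal response returned promptly to baseline in all sessions. That tells readers why all the animals on each diet were averaged together.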